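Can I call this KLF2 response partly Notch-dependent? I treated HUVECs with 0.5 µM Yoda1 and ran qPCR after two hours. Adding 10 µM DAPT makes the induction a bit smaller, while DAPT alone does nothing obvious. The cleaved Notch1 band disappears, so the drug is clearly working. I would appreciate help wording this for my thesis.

A dip like yours can arise in two ways. DAPT may interrupt Notch signalling that KLF2 needs, or it may reduce the calcium entry that starts the response. At 10 µM it can cost endothelial cells about 30% of their Yoda1 calcium signal. Your controls would look the same either way.

That figure is tentative and HUVECs may differ, so check yours. Load 2 µM fura-2-AM for one hour, wash for half an hour, record a minute of baseline, then add Yoda1, keeping your usual inhibitor timing. Integrate the baseline-subtracted 340/380 ratio across a fixed window including the plateau, and subtract the equivalent wells without agonist. Your loss is 1 − (DAPT area / vehicle area).

Then try 5 µM GI254023X, which targets ADAM10 and can block Notch1 cleavage without noticeably touching entry. Confirm both in your cells. If KLF2 induction also shrinks, the pathway is supported, and NOTCH1 knockdown with another calcium check can test the receptor itself.

Until then, write: "DAPT modestly reduced KLF2 induction, which could reflect reduced calcium entry."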